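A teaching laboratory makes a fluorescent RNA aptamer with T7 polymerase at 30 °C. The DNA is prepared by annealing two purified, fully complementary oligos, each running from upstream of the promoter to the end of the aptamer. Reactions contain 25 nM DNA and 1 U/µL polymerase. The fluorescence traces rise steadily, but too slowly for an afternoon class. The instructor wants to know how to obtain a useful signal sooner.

**Speeding up transcription from annealed oligos**

First establish where each oligo ends. When a T7 promoter is pieced together with an unsealed junction at −12, the strand carrying that junction matters. A non-template nick roughly doubles response times at 30 °C, whereas a template nick leaves performance close to normal. Here, both oligos span the entire construct. The promoter has no nick, so the DNA design can stay and ordinary optimization is appropriate.

Hold the DNA at 25 nM and try polymerase at 1, 2 and 4 U/µL. Then take the best enzyme level and try DNA at 25, 50 and 100 nM. Keep the buffer, nucleotides, dye and temperature constant, draw on a single enzyme batch, and include a well without DNA to measure background.

Read fluorescence every minute or two, subtract the background, and fit the early linear part of each trace. Final brightness is a poor guide because the readout may saturate. Adopt the least expensive combination that gives a clear signal within the class period.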